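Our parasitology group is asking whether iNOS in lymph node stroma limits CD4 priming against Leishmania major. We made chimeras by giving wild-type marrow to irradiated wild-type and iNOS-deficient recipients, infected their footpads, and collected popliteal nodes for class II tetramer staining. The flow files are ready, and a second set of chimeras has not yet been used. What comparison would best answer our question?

First compare each chimera with uninfected mice of its own kind. A responding node normally grows by retaining circulating lymphocytes, and this can break down in irradiated iNOS-deficient recipients even when intact knockouts are unaffected. A direct tetramer comparison could mistake a shortage of precursors for weak proliferation and get the gene's effect backward. This concern rests on limited antiviral CD8 work, so it needs checking with your parasite.

Divide the unused chimeras into infected and uninfected arms, and do the same with unirradiated mice of both genotypes. Collect popliteal nodes at a piloted time before effectors exit. Measure parasite burden too, since iNOS helps control Leishmania.

Express each group's infected geometric mean cell count as a multiple of its uninfected one, using total cells and then bystanders. Compare these multiples through the group-by-infection interaction on log counts, with confidence intervals.

Comparable enlargement lets you interpret tetramer counts, with the unirradiated pair as your reference. A multiple near one, when control nodes grow, means these chimeras cannot settle the stromal role.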